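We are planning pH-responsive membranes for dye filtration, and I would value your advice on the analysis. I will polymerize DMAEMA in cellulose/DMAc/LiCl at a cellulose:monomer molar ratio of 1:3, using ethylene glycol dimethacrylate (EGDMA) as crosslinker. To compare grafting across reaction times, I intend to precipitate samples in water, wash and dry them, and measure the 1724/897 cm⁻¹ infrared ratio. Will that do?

Test the workup first. With methylenebisacrylamide as crosslinker, your feed gives separate PDMAEMA microgel that withstands washing and supplies most of the ester signal. EGDMA may or may not behave similarly.

Divide a few millilitres of reacted mixture equally. Put one half directly into water. Dilute the other fivefold with DMAc/LiCl, centrifuge at 1,448 × g for 10 minutes and filter the supernatant on a 10–16 µm sinter. Inspect a drop of filtrate by dark-field microscopy, then precipitate the rest. Give both solids identical washing and drying, and compare their ratios.

EGDMA is itself an ester, so it contributes to your band. Passing the filter is also no proof of attachment, so estimate carry-over with a blend of cellulose solution and separately polymerized DMAEMA/EGDMA.

If the ratios agree and you see no particles, coarse gel is not skewing the result and direct precipitation will do. If the filtered half is far lower, separate throughout, and report pellets that contain cellulose. Make this split your first experiment, and keep separating until it clears the shortcut.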